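A yeast biochemist would naturally expect a buffer that keeps assembly factors on ribosome precursors to do likewise for the export receptor Crm1. Yet Crm1 can come out of it without its cargo, while another recipe recovers both. Nobody knows which ingredient matters. The general pattern is that a preparation can serve familiar associations well and still erase the one under study.

**Exercise**

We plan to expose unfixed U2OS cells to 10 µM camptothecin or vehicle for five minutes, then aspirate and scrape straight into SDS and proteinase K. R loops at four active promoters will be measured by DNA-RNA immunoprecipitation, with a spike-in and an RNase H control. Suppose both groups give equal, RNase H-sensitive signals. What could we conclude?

**Solution**

The comparison assumes that extraction preserves hybrids equally in both groups, but less stable associations are lost first and then read as absent. Vehicle hybrids correspond to the dependable assembly factors, and induced hybrids to Crm1's cargo. Here there is a likely explanation: SDS denatures drug-trapped topoisomerase I, leaving nicks that probably allow adjacent hybrids to unwind. Equal signals could therefore conceal real induction, and neither control detects that loss.

Whereas Crm1 needs a different buffer, these cells need time to reseal their DNA before lysis. Rinse off the drug with PBS and incubate all dishes in warm, drug-free medium for 15 minutes at 37°C, then add SDS. Run immediate lysis alongside, and withhold any claim of "no induction" until you have seen the recovered samples.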